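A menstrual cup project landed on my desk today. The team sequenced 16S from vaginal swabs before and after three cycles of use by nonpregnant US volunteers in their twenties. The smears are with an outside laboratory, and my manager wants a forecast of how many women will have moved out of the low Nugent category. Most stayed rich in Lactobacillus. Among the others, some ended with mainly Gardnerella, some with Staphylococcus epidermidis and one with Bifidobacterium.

My first instinct is to count everyone who lost Lactobacillus, since its absence is worth four points. That would probably overcount. Smears from Staphylococcus- or Enterococcus-dominated communities most often come back at 0–3, a category below the arithmetic. Perhaps a few rods remain visible, or readers count other Gram-positive cells as lactobacilli, but neither explanation has been tested.

So I need subtypes. After harmonizing names with VALENCIA, I will compare each swab's proportions, p, with each reference centroid, q, using θ = Σpq / (Σp² + Σq² − Σpq). I will take the best match and review doubtful ones.

The Gardnerella group goes down as likely high. The Staphylococcus group, IV-C4, goes down as likely still low. The Bifidobacterium sample, presumably IV-C3, stays separate and uncalled.

With so little evidence on rare subtypes, I should give my manager a range. When the blinded scores arrive, I will tally them by subtype and woman, and request separate rod and coccus counts for mismatches. I will also report the community changes, because an unchanged score could conceal them.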